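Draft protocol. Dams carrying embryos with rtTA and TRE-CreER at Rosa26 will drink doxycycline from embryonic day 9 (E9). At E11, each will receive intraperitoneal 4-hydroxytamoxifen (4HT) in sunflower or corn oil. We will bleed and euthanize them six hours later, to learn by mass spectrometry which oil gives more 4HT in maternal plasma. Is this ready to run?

Comments. Although 4HT can disrupt delivery, these pregnancies end at E11.

The plan also leaves an inducible promoter unused through early development, when such promoters can lose responsiveness, probably by epigenetic silencing. In this line, doxycycline begun after about E5 gives few or no labeled retinal ganglion cells, whatever the 4HT dose, so labeling experiments should start it at E2–E4.

That loss may well occur here, but it matters only if the result depends on embryos making CreER. Absorption of 4HT into the mother's blood does not. Go ahead as drafted.

1. Start doxycycline at E9 in both groups.
2. Assign oils randomly, and inject equal doses by body weight.
3. Collect plasma at six hours and compare concentrations.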